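Sepharose beads that stay yellow after washing are a bad sign in a test of light-switchable molecular tweezers. These coloured compounds should be in solution, blocking contact between two proteins. Many instead lodge on the resin, even when it carries no protein, and real inhibitors go undetected.

Lignin used as an enzyme carrier has a similar habit. With its coupling groups removed, it still takes up almost all the enzyme offered, probably on water-repelling patches that inactivate it. Both materials bind without the component that was meant to do the binding.

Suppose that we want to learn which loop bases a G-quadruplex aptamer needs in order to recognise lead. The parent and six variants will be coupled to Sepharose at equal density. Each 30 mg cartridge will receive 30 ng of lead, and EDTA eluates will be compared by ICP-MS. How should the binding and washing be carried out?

The comparison varies a small part of each solid and leaves a large part constant. If that common bulk offers enough weak contacts, it captures the solute whatever happens to the special site. A disabled variant thus resembles the empty bead or stripped lignin, with backbone and support intact. Its recovery would read high, and an essential base would be judged dispensable.

Here the cure lies in the solution. Dilute buffer or monovalent salt allows sequence-blind retention of divalent metals, which the medium has to suppress. Use 5 mM MgCl₂ at pH 6.0 and 4 °C for conditioning, loading and washing. Wash with 5 mL, since 1 mL discriminates less well. Include poly-T, and score the variants between its expected recovery of about 10% and the parent's of about 80%.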